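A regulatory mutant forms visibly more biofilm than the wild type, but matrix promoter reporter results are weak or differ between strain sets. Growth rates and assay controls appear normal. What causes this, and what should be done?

When results differ between strain sets, I'd first suspect that the mutation's effect depends on the background. Reporters are often measured in matrix-deficient or domesticated strains to avoid clumping, while biofilm is scored in a matrix producer. Deleting a matrix biosynthesis gene can give a regulator an effect on that locus's promoter that nearly vanishes in intact cells, possibly through feedback or stress. Laboratory strains also often carry regulatory mutations, so these may be different experiments. Check the genotypes, then put the same single-copy reporter at the same site in the exact parent and mutant that show the phenotype. Base conclusions about normal biofilms on that pair.

The next possibility is sampling. Matrix genes are often active briefly or in a minority of cells, so shaken cultures and bulk averages can miss the change. Pipetting also leaves attached cells behind, and clumps distort OD. Sample under the biofilm assay conditions, collect attached and free cells, and disperse them for microscopy or cytometry.

Third, the extra biofilm may not come from that promoter. The regulator could act on another polysaccharide or adhesin, motility, dispersal or polysaccharide synthesis after transcription, often through c-di-GMP. Less often, the fusion lacks a regulatory site or one strain has a secondary mutation.

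To distinguish these, grow the strain sets side by side on three separate days, including two independent mutant clones and a complemented strain. Sample before, during and after biofilm formation, measuring the reporter, native transcript by RT-qPCR, and biomass by crystal violet or dry weight. Compare absolute values as well as ratios, because a parent that is already fully induced leaves little room for an increase.

If RNA and reporter agree within each set but the sets differ, the background effect is real. To test whether matrix loss causes it, assay the wild type, regulator mutant, matrix mutant and double mutant from one parent together, and check the interaction term in a two-way ANOVA on log activity. If RNA rises without the reporter, rebuild the fusion with more upstream DNA. If neither rises, measure matrix directly and delete candidate matrix genes to see which the extra biofilm requires, with RNA sequencing as the fallback. Clones that disagree or fail to complement need genome sequencing.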